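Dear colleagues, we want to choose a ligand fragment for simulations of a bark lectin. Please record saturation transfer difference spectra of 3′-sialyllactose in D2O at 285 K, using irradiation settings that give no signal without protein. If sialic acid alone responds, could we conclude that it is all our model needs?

Reply: Accidental irradiation of the ligand is the usual worry, but your protein-free condition covers that. Our concern is the inference from missing signals, since an activity can be real and still fail to reach the detector. Young brain organoids contain an enzyme that activates thyroid hormone, yet their medium may show no product, possibly because the cells keep or degrade it. Galactose contacts can likewise go unreported when they involve hydroxyls and overlapped protons, so your model could omit about 30% of the interface.

That spectrum would leave open whether sialic acid suffices. Please also send its α-methyl glycoside and 6′-sialyllactose. We'll run all three ligands at 2 mM with 50 µM lectin and 2 s saturation. Model the single sugar if all bind, but retain galactose and its α2,3 linkage if only the original does.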